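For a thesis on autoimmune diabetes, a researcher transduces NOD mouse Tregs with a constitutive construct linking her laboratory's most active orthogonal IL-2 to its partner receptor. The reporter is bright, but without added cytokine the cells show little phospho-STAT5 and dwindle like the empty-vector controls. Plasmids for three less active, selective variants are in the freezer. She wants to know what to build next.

**Should she seek a stronger ligand?**

Not yet. Potent cytokines can signal poorly when fused to their receptors, even where much weaker ones support survival.

**What should she build instead?**

She should combine the three weaker variants and the original with several linkers each. Attachment does not equalize ligands, and their linker preferences differ.

**How will she recognize success?**

She should seek the highest ratio of day-five to day-one reporter-positive fractions during withdrawal, backed by Bcl-2 and dye dilution. Evidence favoring weak ligands is limited, so this comparison must decide.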